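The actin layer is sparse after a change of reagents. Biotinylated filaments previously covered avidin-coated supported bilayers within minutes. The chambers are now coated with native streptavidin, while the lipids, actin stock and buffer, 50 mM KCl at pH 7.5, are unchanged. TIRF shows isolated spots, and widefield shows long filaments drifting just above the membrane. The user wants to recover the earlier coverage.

Filament coverage depends on whether actin can approach the linker, however tightly biotin binds afterwards. Actin is negative at pH 7.5. Avidin is positive and draws it in, but native streptavidin, with a pI near 5, pushes it away. Adding more actin leaves this repulsion intact.

1. **Correct the salt first.** Use 0.5–1 M KCl with native streptavidin. If you return to avidin, return to 50 mM too, because high salt screens its helpful attraction and can leave it nearly bare. Neutravidin works at either 50 mM or 1 M, and near-neutral recombinant streptavidins may behave similarly.
2. **Prepare a fresh surface.** Saturate a bilayer containing about 0.1 mol% biotin-PEG lipid with linker, then remove the excess. Check that the filaments are phalloidin-stabilised and carry biotin on one monomer in six.
3. **Reload in small portions.** Deliver 10–100 nM actin, measured as the chamber concentration, through a cut tip. Heavy doses encourage clumping. Allow ten minutes per portion, and expect a plateau after two to five.
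4. **Wash at the loading salt concentration.** Use five to ten chamber volumes.
5. **Repeat both views.** Fixed lines in TIRF indicate full attachment. Spots with waving tails in widefield indicate single anchors. Continued hovering calls for a salt adjustment only if the surface still has room.
6. **Test what holds the layer.** Treat a second chamber identically, but block its linker with free biotin before adding actin. Substantial retention indicates nonspecific attachment and is a reason to use neutravidin.
7. **Check the final buffer.** Compare coverage before and after exchanging into imaging conditions.

Treat these salt values as starting points, since their basis is mostly visual and does not prove biotin specificity. If you use charged lipids, a different pH or intermediate salt, try several KCl concentrations with a blocked chamber beside each.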